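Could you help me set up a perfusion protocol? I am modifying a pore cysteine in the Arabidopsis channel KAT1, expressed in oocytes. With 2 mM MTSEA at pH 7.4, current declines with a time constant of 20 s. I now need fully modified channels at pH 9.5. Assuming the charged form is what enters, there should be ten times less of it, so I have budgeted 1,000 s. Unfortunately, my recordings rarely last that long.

Start with 160 to 200 s of cumulative exposure, and extend it if no plateau appears.

Your estimate assumes that rate is proportional to concentration. Millimolar MTSEA can nearly saturate modification, apparently because a slow conformational change limits exposure of the cysteine. Tenfold less active reagent may then only double the time constant, so I have allowed four to five time constants of 40 s. Do not shorten this because high pH produces more thiolate, since faster chemistry helps little when exposure is limiting.

That doubling is a provisional guess based on thin evidence, so check it in KAT1. Run fresh 2 and 0.1 mM MTSEA at each pH, correcting for rundown and reading inhibition after washout. The dilute runs will need your most stable cells.

Calculate the charged fraction as 1/(1 + 10^(pH − 8.5)), using measured pH. Fit τ ≈ τmin × (1 + K/C) by plotting τ against 1/C separately for charged and neutral MTSEA. Favor the species giving one rising line. Its intercept is τmin, and slope divided by intercept is K. Set your final exposure from that fit.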